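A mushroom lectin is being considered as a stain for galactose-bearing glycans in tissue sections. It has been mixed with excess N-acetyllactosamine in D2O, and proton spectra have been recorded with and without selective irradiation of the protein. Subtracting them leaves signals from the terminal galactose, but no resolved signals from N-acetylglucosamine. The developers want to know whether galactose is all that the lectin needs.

Begin with the origin of the signal. Saturation spreads through the protein and reaches ligand protons within about 5 Å. The ligand then dissociates, carrying that saturation into solution. With Ion as the intensity under protein irradiation and Ioff as the reference, the effect is STD = (Ioff − Ion)/Ioff.

A contact therefore appears only if it has an observable proton nearby. Hydroxyl protons exchange away in D2O, and many ring protons overlap. A sugar can consequently touch the protein while its resolved protons stay silent, even at the linkage.

Binding, however, depends on unseen contacts too. Since Kd changes by the factor exp(ΔΔG/RT), losing 1.4 kcal/mol raises it about tenfold. With excess ligand, occupancy is [L]/([L] + Kd). At 2 mM ligand, an illustrative shift from 5 to 50 mM lowers occupancy from 29% to 4%. Removing a silent residue can thus abolish detectable binding.

It follows that sufficiency must be tested by removing the neighbour and by repositioning it.

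1. Calculate STD for resolved protons, leaving overlapped ones undetermined.
2. Compare N-acetyllactosamine, its linkage isomer lacto-N-biose, and methyl β-galactoside in matched samples. Start with 25–50 µM protein, 1–2 mM ligand, 2 s saturation and 285–288 K.
3. If you mix the isomers for an internal control, retest any silent one alone, because competition can conceal it.
4. Read the results jointly. Binding by all three means galactose suffices, though affinities may differ. Binding by the parent alone implicates the neighbour and linkage. Failure of just the isomer suggests a clash, while failure of just the glycoside suggests extra contacts that tolerate either linkage.
5. Confirm by competition, affinity measurement or a structure, remembering that tight, slowly released ligands can also be silent.

Report negatives as no detectable binding at the concentration used. This argument shows that hidden requirements are possible, but it cannot say how common they are.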